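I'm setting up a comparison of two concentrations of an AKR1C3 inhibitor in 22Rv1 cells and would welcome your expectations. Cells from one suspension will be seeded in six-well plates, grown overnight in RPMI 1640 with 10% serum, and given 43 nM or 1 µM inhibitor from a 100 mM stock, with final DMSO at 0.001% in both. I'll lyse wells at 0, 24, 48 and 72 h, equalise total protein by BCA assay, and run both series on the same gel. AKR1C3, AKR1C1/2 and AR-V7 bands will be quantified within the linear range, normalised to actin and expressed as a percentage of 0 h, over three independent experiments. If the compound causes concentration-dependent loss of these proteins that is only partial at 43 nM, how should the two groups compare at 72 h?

The straightforward expectation is that the 1 µM group will have less AKR1C3, AKR1C1/2 and AR-V7 remaining at 72 h than the 43 nM group. Partial loss at 43 nM leaves room for the roughly 23-fold higher concentration to lower the bands further.

The thing that might give you pause is that the reference is 0 h, with no solvent-only time course. Over three days the cells become denser and use up their medium, and these proteins could drift relative to actin without any inhibitor. To upset your comparison, however, that drift would have to differ between the groups for reasons unrelated to the compound, or be so severe that both sets of bands fell too low to measure. Your cells come from one suspension and share the same medium, harvest times and DMSO concentration, which at 0.001% is very unlikely to do anything. Background drift should therefore move both series together. If, for illustration, culture alone lowered a protein by a fifth, both percentages would be scaled down by about that factor and their order would be unchanged. It would affect how much of the fall from 0 h you could credit to the compound, but you are asking about the difference between concentrations. Equal loading, a shared gel and quantification in the linear range make that a fair comparison.

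So the straightforward expectation holds. At 72 h, the 43 nM samples should show partial loss with clearly remaining bands, and the 1 µM samples should show fainter bands and lower percentages of their 0 h values for all three readouts. The size of the gap may differ among the proteins, and loss at 1 µM need not be complete. Plot the two 72 h values as a pair for each of your three experiments, and expect 1 µM to be the lower.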